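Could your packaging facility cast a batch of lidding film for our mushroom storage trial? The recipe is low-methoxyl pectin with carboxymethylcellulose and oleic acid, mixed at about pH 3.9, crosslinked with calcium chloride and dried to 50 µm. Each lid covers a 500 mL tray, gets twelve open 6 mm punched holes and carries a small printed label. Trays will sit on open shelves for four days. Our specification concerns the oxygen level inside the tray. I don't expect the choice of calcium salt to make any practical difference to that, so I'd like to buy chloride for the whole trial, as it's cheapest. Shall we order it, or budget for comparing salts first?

Could the calcium salt change the film? Yes. Salts differ in solubility and in how quickly they release calcium. Their anions can also shift the pH or affect water uptake. At pH 3.9, the carboxyl groups on pectin and carboxymethylcellulose are only partly ionized, so crosslinking and permeability could vary.

Would that reach the oxygen specification? It depends on how oxygen enters the tray. Twelve 6 mm holes give about 340 square millimeters of open area. Oxygen diffuses through air enormously faster than through a 50 µm polysaccharide film. The holes should carry nearly all the exchange, even if the film's permeability changed severalfold.

Can the mushrooms outpace those holes? A 500 mL tray holds perhaps 150 to 200 grams. I estimate they use a few tens of milliliters of oxygen per hour at room temperature. Diffusion through the holes could supply that with a drop of roughly one percentage point or less. The headspace should stay close to ordinary air.

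Could the holes close? The film may swell in the humidity, but hardly enough to seal openings that wide. Condensation is also unlikely to bridge them. A small label could cover very few. The shelves are open, so depleted air should not collect around the trays. Four days gives little time for anything else to change this.

I am confident that the salt will make no practical difference to oxygen inside these trays. Order calcium chloride for the whole trial and have the batch cast as specified. I would not budget for a salt comparison.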